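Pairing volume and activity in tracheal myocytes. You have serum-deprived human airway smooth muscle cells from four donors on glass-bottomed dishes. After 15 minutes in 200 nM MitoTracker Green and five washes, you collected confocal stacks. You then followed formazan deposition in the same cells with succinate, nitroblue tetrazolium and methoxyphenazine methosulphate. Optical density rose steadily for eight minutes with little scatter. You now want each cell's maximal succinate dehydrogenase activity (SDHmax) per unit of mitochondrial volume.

Likely fault: The stain has probably lowered SDHmax, so dividing by volume density would give values that are too small. The inhibition survives extensive washing, occurs with the electron carrier present, and can leave the traces looking excellent.

Existing data: Mark the rates as probably low. Run unlabelled sister dishes from each donor to establish native capacity and the shortfall. There is no accepted multiplier for repairing the numbers, and little is known about variation between donors.

Remedy: Repeat the paired measurements with a matrix-targeted protein label.

1. Apply CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C. Rinse with PBS and withdraw serum for 48 hours.
2. Image evenly labelled, separate cells in 0.5 µm slices. Deconvolve, threshold and divide mitochondrial volume by cell volume.
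3. Assay those cells, subtract the succinate-free slope, and divide each rate by that cell's volume density.

Verification: GFP is not known to alter SDHmax, but compare 20–30 labelled, imaged cells with as many unlabelled ones. Expect higher volume densities than dye gives, and keep the old and new sets apart.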